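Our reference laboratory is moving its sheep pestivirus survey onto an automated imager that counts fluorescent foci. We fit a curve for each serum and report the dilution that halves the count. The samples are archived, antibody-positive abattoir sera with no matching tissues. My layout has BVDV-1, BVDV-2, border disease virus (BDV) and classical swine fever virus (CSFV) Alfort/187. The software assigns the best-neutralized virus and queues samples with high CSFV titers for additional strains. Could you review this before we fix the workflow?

Move genotype 2 CSFV from the follow-up queue into the first run. Alfort/187 belongs to genotype 1, and sheep infected with a CSFV-related ovine pestivirus can have titers tens of times higher against genotype 2. Their BDV titer usually falls between the two. Your software would tend to call them BDV, and the low Alfort/187 value would never trigger further testing. More precise counting cannot reveal a reaction with a virus that is missing from the plate.

1. Give every serum three CSFV targets: Alfort/187 and two genotype 2 strains, such as Diepholz and Catalonia01. Individual sera can differ severalfold between those two. Another genotype 1 strain would not close the gap.
2. Keep both BVDV species, use two BDV strains including a local one, and add the ovine pestivirus if you can source it.
3. Run the targets in parallel with the same 50% cutoff. Allow for titers in the tens of thousands, and dilute further instead of extrapolating a curve.
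4. Have the software retain the maximum titer for each species. Averaging the CSFV genotypes would weaken the signal you need.
5. Calculate R = leading species' titer ÷ second species' titer. Assign the closest panel member when R is at least 4, and otherwise return an indeterminate result. Require agreement among animals from the same flock.
6. Permit a probable BDV call only when BDV also outranks genotype 2 CSFV.
7. Flag a suspected CSFV-related virus whenever genotype 2 exceeds BDV and BVDV at least fourfold, however low Alfort/187 is. Refer these results to the veterinary authority, because the titers neither prove nor exclude CSFV itself.
8. Trace flagged flocks and sequence RNA from later placentas, fetuses or weak lambs. A CSFV E2 blocking ELISA adds support but cannot separate the two viruses, and PCR targeting the 5′ untranslated region can cross-react too.

The evidence is narrow, covering recent infection with one isolate and only subgenotype 2.3 within genotype 2. Specificity is unmeasured, so check the rule on your imager with sera from sequence-confirmed infections, including BDV and BVDV.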